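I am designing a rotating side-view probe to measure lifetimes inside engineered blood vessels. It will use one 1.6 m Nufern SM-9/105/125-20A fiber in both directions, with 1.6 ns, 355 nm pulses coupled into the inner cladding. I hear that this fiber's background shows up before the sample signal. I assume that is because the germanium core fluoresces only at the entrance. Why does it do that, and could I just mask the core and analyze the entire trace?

The background does come first, by about 16 ns at your length. Its origin is less certain than its timing. The leading account is close to yours: some ultraviolet enters the core and excites fluorescence mostly near the entrance. But light from the low-index outer cladding in that region would arrive at much the same moment, so an early peak does not identify the core. A mask might leave some background behind, and whatever remained would pull a whole-trace lifetime downward.

A time gate works whichever material is responsible. Assemble the probe with its rotary coupling, then capture each channel at normal power in saline and in your weakest vessel. The saline peak must stay within the detector's range and be gone before the vessel's signal starts. If it lingers, lengthen the fiber, with blank subtraction as the fallback.

Once there is a clear gap, keep everything from that gap to the end of the decay. Take the intensity-weighted mean time and subtract the instrument response's, counting the round trip. Leave the mask out of this design and put the gate in.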